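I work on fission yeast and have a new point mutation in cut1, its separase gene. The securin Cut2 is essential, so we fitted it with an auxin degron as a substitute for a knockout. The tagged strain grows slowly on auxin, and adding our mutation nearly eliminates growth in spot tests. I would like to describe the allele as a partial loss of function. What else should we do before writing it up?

Test a modest extra dose of wild-type cut1 in the degron strain before you label the allele. Your interpretation assumes that auxin leaves the cells short of separase activity. However, securin restrains separase as well as supporting it, and degradation is often incomplete. In budding yeast, partial depletion can make cells sick from excess activity, so that stronger alleles worsen growth and weaker ones improve it.

Introduce cut1 under its own promoter as one additional integrated copy, and make a matching empty-vector strain. Spot both beside your mutant, with and without auxin, at one temperature. Choose a dose at which the control grows weakly but reliably, and blot for remaining Cut2.

Should the extra copy deepen the auxin defect, your mutation most likely increases activity. Should it restore growth, the excess-activity reading does not apply, although sickness alone still would not prove loss of function. An unchanged phenotype leaves the direction open.

The budding yeast evidence is narrow and may not transfer to your species, so let your own dosage control decide.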